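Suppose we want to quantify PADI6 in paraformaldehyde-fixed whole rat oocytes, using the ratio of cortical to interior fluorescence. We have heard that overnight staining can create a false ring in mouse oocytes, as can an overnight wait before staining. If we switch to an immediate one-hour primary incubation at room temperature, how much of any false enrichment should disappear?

Let T be the living cell's cortex-to-interior concentration ratio. Preparation scales cortical signal by a factor c and interior signal by i. Assuming background-subtracted fluorescence responds linearly, we observe

R = T × b, where b = c/i.

Portions of one fixed batch share T, so

R(overnight)/R(prompt) = b(overnight)/b(prompt).

This quotient is the factor by which switching schedules reduces the distortion. Imaging more overnight cells cannot do that, because they share the bias. Concluding that all distortion disappears requires a further assumption, that b(prompt) equals one.

In mice, prompt staining gives signal throughout the cytoplasm, as sections do. However, results vary by laboratory, and the mouse effect supplies a reason to check rats without promising any particular improvement.

To obtain the quotient, divide one batch among immediate one-hour staining, one-hour staining after overnight buffer, and overnight staining. Image identically and divide each overnight ratio by the prompt ratio. Values near one mean timing contributes little.

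We will therefore default to prompt staining, report the measured reduction, and examine any remaining ring in sections.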